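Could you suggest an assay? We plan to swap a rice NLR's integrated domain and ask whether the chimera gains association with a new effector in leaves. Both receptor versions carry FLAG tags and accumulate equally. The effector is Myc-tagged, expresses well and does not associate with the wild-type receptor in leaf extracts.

With a whole receptor, I first ask whether the signal could arise another way. Bacteria meant to insert phosphoserine, for example, can make convincing full-length protein using ordinary amino acids. After an NLR swap, the original effector can similarly give a misleading band by associating with the retained regions.

That requires an effector which those regions can hold. Your wild type contains them all and doesn't hold this one, so a gained band can be attributed to the swap.

Use ordinary co-immunoprecipitation. Pull down both receptors through FLAG, include your usual non-binding control protein, and probe inputs and eluates for both tags. Report an effector band specific to the chimera as gained association.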